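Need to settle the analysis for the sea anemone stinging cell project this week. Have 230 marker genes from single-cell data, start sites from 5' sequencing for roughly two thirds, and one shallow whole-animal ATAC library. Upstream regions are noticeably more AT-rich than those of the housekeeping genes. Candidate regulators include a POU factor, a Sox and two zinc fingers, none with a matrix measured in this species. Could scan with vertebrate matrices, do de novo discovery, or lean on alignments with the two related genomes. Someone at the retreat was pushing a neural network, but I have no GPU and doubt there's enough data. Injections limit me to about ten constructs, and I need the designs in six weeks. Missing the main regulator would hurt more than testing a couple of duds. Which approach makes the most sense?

I'd make de novo discovery against both composition-matched and genome-wide promoter backgrounds the main analysis, add a scan for your candidate families, and use conservation to rank sites. Discovery can catch a regulator you haven't thought of, which is the miss you most want to avoid. Skip the neural network, as 230 genes is too few to justify training one.

- In week one, take about 500 bases upstream and 100 downstream of each measured start site, with a second pass out to 2 kb, excluding coding sequence and repeats. Use annotated starts for the remaining third and check that results hold without them. Treat the ATAC as supporting evidence only, since stinging cell peaks may be invisible in a shallow whole-animal library.
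- Choose a couple of thousand control promoters from other cell types' markers, matched for GC, length and start site evidence, and make a second set from all promoters. Housekeeping controls would make almost anything AT-rich look enriched, but matching can hide real AT-rich motifs, including POU and Sox sites, by making them look unsurprising.
- In weeks two and three, run STREME at widths 6 to 15 against each set and pool the candidates, as it's hard to predict which will work better. Cross-check with HOMER, and identify hits with Tomtom. Test vertebrate POU and Sox matrices with SEA, as those specificities usually transfer well. Zinc finger matrices are only worth borrowing if the DNA-contacting residues are conserved. Otherwise, predict rough motifs from the proteins and compare them with your de novo hits.
- In week four, rank sites by enrichment, clustering and conservation. Motifs found only against all promoters may just reflect composition, so check them against dinucleotide-preserving shuffles and for a positional peak before spending a construct. Where alignments fail, look for the motif anywhere in the orthologous promoter, because sites move.

For constructs, I'd use two strongly expressed promoters, each as wild type plus three motif mutants, and keep two slots for a combined mutant or a replacement. Mutate every copy of the motif, check you haven't created new sites, and give one slot to a strong unidentified motif. Start testing the wild types now if you can, so you don't design mutants of a silent fragment.

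If nothing is enriched, split the markers into early and mature genes, then fall back on deleting conserved blocks from one working reporter.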